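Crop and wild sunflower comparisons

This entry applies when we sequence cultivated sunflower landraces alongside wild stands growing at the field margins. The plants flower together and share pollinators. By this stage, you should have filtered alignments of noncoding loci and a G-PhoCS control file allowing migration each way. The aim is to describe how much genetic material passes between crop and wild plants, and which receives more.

1. Run three or more differently seeded chains, because one can look convincing while another reverses it.
2. Calculate Nm = M × recipient θ / 4 for each chain and direction, to turn scaled rates into migrants per generation.
3. If either direction exceeds about 1 (a rough guide), distrust both. Such thorough mixing probably obscures who donated what.
4. Show chains separately, since pooling hides conflict.
5. In that range, report "high gene flow, direction unresolved" unless chains agree and matched simulations correctly distinguish one-way from symmetric migration.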